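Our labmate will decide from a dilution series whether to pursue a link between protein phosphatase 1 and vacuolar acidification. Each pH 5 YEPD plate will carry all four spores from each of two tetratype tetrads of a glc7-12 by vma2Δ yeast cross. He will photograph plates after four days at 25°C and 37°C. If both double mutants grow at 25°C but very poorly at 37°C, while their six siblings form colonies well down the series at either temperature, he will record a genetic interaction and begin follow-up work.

The reading he proposes is sound. Trouble arises with this cross when someone assumes that glc7-12 must die at 37°C. Medium buffered to pH 5 suppresses that temperature sensitivity, so the assumption can lead people to dismiss the double mutant's defect or throw away a growing single mutant as a revertant. A plate on which either single mutant really failed would also be uninformative, since no further defect could show.

His design already supplies the needed comparison. A tetratype contains wild type, each single mutant and the double, so the six growing siblings include both single mutants, on the same agar and at the same temperature. They need not equal wild type. Their clear growth shows that neither mutation alone accounts for the near failure of the doubles, and the second tetrad provides an independent isolate.

His conclusion concerns growth and does not depend on showing that the phosphatase is inactive. He should run the plates as designed and, if that pattern appears, record the interaction and start the follow-up.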